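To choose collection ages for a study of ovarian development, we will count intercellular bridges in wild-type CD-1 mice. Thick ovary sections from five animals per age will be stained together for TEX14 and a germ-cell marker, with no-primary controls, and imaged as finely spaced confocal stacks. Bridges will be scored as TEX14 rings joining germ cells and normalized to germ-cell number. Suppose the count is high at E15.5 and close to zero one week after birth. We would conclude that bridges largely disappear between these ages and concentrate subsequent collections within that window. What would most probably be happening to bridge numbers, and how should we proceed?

A fall in TEX14 rings could mean that bridges are lost, or that they persist but become undetectable. TEX14 is a structural component of stable germ-cell bridges, including those in fetal ovaries, so it is a direct marker. Bridges lacking it remain conceivable, but by one week after birth most oocytes are individually enclosed by granulosa cells, leaving little opportunity for hidden connections.

Processing could also imitate a decline. Antibodies may penetrate older tissue less well, although the germ-cell stain offers a partial check throughout each stack. Staining the ages together limits batch differences, while thick sections and fine optical spacing reduce missed rings. No-primary controls reveal secondary antibody binding to endogenous mouse immunoglobulin. Detached bridge remnants might retain TEX14, but requiring a ring to join two germ cells should exclude most of them.

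Normalization matters because many oocytes die during this interval. That loss shrinks the denominator, however, so it cannot by itself create a near-zero ratio unless connected cells are being removed, which would still be a real loss of bridges. Oocyte growth reduces the number of cells per section, and counting per germ cell largely accommodates this.

The expected biology agrees with the proposed reading. Germ cells are linked in cysts at E15.5, and those cysts fragment through late fetal life and the first postnatal days as primordial follicles form.

Bridge numbers would most probably be falling to near zero, and confidence in that interpretation is high. Proceed as planned, with collections at about E17.5, birth, P2 and P4 to locate the steepest decline.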